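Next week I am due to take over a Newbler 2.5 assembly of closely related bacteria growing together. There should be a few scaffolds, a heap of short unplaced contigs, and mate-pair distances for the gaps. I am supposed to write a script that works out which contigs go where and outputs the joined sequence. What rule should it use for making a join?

I can't require flawless ends, because a collapsed repeat's tip often matches only one of its locations. Nor can I simply concatenate, since neighbours often overlap. My script will accept local matches above 95% identity and look up any leftover tip separately. If that tip belongs beside another copy, and reads anchored here don't back it, the unique flank wins. Otherwise I'll save both routes for long-insert pairs or PCR. Shared bases get written once. I'll commit a join when pairs cross both junctions and its length fits the mate-pair distance.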